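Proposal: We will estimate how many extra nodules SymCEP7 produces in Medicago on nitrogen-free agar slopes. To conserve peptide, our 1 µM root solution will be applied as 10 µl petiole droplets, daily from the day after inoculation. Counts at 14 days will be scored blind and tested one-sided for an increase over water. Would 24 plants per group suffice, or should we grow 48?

Review: Your sample size depends on an effect borrowed from a different delivery site. Where a signal enters can govern both how much reaches its receptor and how soon. Here the droplets skip the root endodermis, probably giving the shoot receptor much greater exposure. The expected gain is unlikely to appear with any number of plants, and your test would report even real inhibition as a null result.

On petioles, 1 µM can reduce and delay nodulation, 100 nM does nothing detectable, and promotion lies between 10 pM and 10 nM. Please spend the extra plants on a tenfold series from 1 pM to 1 µM, about 24 per dose, repeated independently. Compare each dose with water using two-sided tests. Also bring the first droplet forward to inoculation. Shoots don't need the 48-hour lead that roots do, but starting a day late appears to forfeit the boost.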